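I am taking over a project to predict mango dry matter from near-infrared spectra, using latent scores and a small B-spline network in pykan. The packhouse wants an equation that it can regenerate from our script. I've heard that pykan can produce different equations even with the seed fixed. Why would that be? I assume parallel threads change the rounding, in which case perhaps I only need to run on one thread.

One thread does not help, so I can drop that shortcut. What is known comes from tahini infrared spectra in pykan 0.2.8. The network's R² repeats to six decimals, while identical reruns give closely matched equation scores at one seed and anything from excellent to useless at another. Conversion may magnify minute floating-point differences, or some random state may be escaping control. The same instability isn't established for mango, so any conversion I do needs its own repeats.

For a converted baseline, I'll proceed as follows.

1. I'll set aside validation and test fruit, then run ten seeds, with about six repeats at three, including any seed I report.
2. Each run will send the entire calibration set through the network, convert, and refit the constants for 200 steps with no sparsity penalty. On mango, I expect the pass and refit to make little difference to R².
3. I'll save each equation on the spot, since I may not get it back.
4. On validation fruit, I'll score accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², taking e from the equation and n from the network. I'll reject fidelity below 0.5 and choose on both scores, because high fidelity can still go with losing about 0.1 in R².
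5. I'll list failures and the spreads within and across seeds separately. If repeats disagree, my first attempt at a fix will be converting from one checkpoint with every random generator reset.

The packhouse's need to regenerate the equation matters most, though, and the way to meet it is to skip conversion. A network with elementary edge functions, such as Chebyshev polynomials, is already an equation, and the same initialisation returns the same one. For delivery, I'll build that version, seeding before the weights are initialised, scaling and clipping inputs to [−1, 1], and picking the basis by cross-validation before I touch the test fruit.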